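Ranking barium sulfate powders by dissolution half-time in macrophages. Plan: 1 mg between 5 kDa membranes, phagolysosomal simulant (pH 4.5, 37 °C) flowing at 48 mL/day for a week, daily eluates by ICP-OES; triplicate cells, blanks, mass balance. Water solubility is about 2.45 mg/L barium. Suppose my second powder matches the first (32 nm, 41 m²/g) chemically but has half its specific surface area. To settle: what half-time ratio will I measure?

We would expect half the surface to give twice the half-time, provided the liquid around the powder stays well below saturation. So let's see how much barium the flow can carry. Our 1 mg of powder holds about 590 µg, and 48 mL at 2.45 mg/L removes at most 118 µg a day. Even with unlimited surface, losing half takes about 2.5 days at that solubility.

Now we ask what the surface can supply. We have 0.041 m², and a rough barite dissolution rate of 10⁻⁸ mol/m²/s gives about 5 mg of barium a day. That is some forty times what the flow can remove, and still twenty times for the coarser powder. Both should bring the surrounding liquid close to saturation.

The other components offer little escape. Acid hardly helps, because sulfate is barely protonated at pH 4.5. Salt and organic ligands raise solubility a few-fold, but any sulfate in the simulant pushes it down, potentially well below the water value. The membranes retain particles, but they also hold them in a compact deposit and add a diffusion barrier that is the same for both powders.

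Could particle size still separate them? Going from 32 to roughly 64 nm lowers solubility by perhaps 10–30%, and ripening in the nearly saturated deposit should erode that difference. It is unlikely to give a factor of two.

We should therefore measure a ratio near 1, roughly 1.0–1.3 for coarse over fine, with half-times set mainly by loading, flow and solubility. Triplicates and mass balance will look fine regardless. To rank surface-controlled dissolution, we should cut the loading to tens of micrograms or less and raise the flow, using ICP-MS if needed, until the half-time stops depending on either.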